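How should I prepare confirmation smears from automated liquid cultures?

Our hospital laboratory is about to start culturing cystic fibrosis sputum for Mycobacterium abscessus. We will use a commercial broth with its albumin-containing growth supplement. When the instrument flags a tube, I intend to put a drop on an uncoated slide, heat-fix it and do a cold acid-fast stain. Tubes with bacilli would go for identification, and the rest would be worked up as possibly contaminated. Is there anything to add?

Yes, add a UV-C exposure between heating and staining. Heat holds broth smears on glass so poorly that something like a third of true positives can look negative, and your scheme would send those down the contamination route. With UV-C you see many more bacilli and hardly ever miss a positive culture. The benefit extends to nontuberculous species as well.

The light changes the albumin from your supplement into a film that stays put through the stain and rinses. Most likely that film keeps hold of cells that would otherwise be washed away. Standard OADC enrichment gives about 0.5% albumin, which is enough without an adhesive.

1. Spread one drop into a circle 1 cm across and air-dry it.
2. Fix it for 2 hours at 65°C.
3. Place it smear side up, with no lid, in a UV-C crosslinker. Start at 10 minutes and about 3.5 mW/cm², which comes to about 2.1 J/cm². If you only have a biosafety cabinet's germicidal lamp, start at 4 hours or longer.
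4. Stain as you normally would. Keep your usual precautions, since fixation is no guarantee of killing.

Those times are enough to fix the medium by itself, but the ideal exposure for organisms under your own lamp could be longer or shorter. Make two smears from a positive tube, shield one with paper, process them together and count the bacilli in 100 fields of each. If both come out clear, verify the dose and make sure the broth really contains its albumin. Run uninoculated medium too, so that you can recognize artifacts and carryover.

Don't be put off by a cloudy smear. The background can be darker, and you may see more debris and contaminating organisms.

Make heat followed by UV-C your standard preparation, and do not classify a tube as merely contaminated from a heat-only negative.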